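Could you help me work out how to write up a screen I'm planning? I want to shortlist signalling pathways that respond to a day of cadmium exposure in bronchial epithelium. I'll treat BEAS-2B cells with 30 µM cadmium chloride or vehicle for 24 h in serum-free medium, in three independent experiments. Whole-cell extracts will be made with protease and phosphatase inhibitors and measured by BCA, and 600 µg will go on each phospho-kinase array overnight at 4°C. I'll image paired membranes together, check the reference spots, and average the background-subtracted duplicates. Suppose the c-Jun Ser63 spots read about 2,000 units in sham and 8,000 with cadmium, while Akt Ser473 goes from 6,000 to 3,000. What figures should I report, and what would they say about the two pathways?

Let's draw one spot. An antibody captures the protein, and the light reports how much of its phosphorylated form is present in our 600 µg of extract. That depends on both the protein's abundance and the fraction phosphorylated.

What would we see if that fraction never changed? We would need four times as much c-Jun and half as much Akt. Some rise in c-Jun is likely over 24 hours, and it could supply a substantial part of our signal. But active c-Jun drives its own transcription, and phosphorylation stabilises it, so accumulation would still point to a responding c-Jun/AP-1 pathway. It changes the mechanism we can claim while leaving our shortlist intact. Akt is normally fairly stable in abundance, so reduced phosphorylation is the likelier explanation there.

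Could injury give us the same pattern? Without serum proteins to bind it, 30 µM cadmium is a substantial stress, and dying cells can dephosphorylate and cleave Akt. Equal protein loading corrects for having fewer cells, but neither it nor the reference spots tells us their condition. Halving Akt through degradation alone would need much of the harvested material to be dying, which should be evident in the dishes. We should record viability and detachment, and describe this as a response to a potentially cytotoxic exposure.

We report cadmium-to-sham ratios of 4.0 for phospho-c-Jun Ser63 and 0.5 for phospho-Akt Ser473, or log2 changes of +2 and −1. We calculate these within each experiment and give their average and spread, labelled as relative phosphoprotein signal per equal total protein. Both pathways belong on the shortlist, with the results suggesting increased c-Jun/AP-1 stress signalling and reduced Akt signalling at 24 hours. The ratios are not fold changes in kinase activity, and follow-up blots for phosphorylated and total protein will show how much comes from abundance.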